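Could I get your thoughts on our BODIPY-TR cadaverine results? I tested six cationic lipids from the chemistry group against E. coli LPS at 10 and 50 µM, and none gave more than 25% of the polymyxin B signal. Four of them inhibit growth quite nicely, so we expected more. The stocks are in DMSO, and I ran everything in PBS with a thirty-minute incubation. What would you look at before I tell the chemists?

I would look at the PBS first. Its salt weakens electrostatic binding, so lipids with only one or two charges can look poor while polymyxin B still works. Run them side by side in PBS and 50 mM Tris, pH 7.4, in twofold steps from about 0.1 to 100 µM, with a polymyxin B curve in each. Keep DMSO matched and at or below 1%. Thirty minutes should be enough. Recovery in Tris would indicate binding that is sensitive to the buffer, most likely its salt.

Your doses could also be too high. With singly charged lipids, the signal can peak near the MIC and then fall, possibly because mixed lipid and LPS micelles quench the released probe. Clear wells and LPS-free controls cannot exclude this. Cover one eighth to one times each MIC, and rank at matched molar concentrations on the rising part of the curves.

Next comes solubility, since cationic lipids can aggregate in PBS or stick to plastic. Look for cloudiness. Make serial dilutions in DMSO, add them directly to the wells with prompt mixing, and use nonbinding plates. Also include each lipid with probe but no LPS, because direct quenching could hide real displacement.

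If the signals stay low across the whole series and those controls are clean, believe the result. Cationic lipids can inhibit growth by disrupting the cytoplasmic membrane without binding LPS strongly. NPN uptake would test outer membrane permeabilization, and an MIC increase with added LPS would support binding.

For now, I would tell the chemists that the compounds give low signals at two doses in PBS, and that you are checking buffer, dose range and solubility before ranking them.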